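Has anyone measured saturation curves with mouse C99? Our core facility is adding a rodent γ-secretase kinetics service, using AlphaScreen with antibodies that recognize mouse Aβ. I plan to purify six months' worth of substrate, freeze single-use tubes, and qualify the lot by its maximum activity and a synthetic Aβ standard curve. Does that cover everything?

Both checks can pass while Km is unreliable. Freezer storage, particularly past a week, can leave maximum activity high but make low-substrate signals lag, jump or scatter, probably through aggregation that synthetic standards do not mimic.

Book a C99 purification for every run and assay it straight away. Validate with serial dilutions of actual low-substrate reactions, using C99-matched standards. The dilution-corrected concentrations should agree, and if no range does, repeat with new substrate. Evidence for the storage effect is thin, so use that same test to judge any frozen mouse C99.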